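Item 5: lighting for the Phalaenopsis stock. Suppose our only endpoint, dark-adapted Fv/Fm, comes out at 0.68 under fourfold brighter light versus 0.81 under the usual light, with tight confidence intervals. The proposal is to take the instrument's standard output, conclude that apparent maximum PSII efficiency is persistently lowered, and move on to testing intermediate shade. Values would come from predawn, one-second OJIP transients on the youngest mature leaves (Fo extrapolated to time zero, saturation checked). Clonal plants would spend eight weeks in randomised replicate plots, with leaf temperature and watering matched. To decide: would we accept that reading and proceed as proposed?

The fluorometer records fluorescence at the start and peak of a saturating pulse, and Fv/Fm is the fraction of the peak that is variable. To read 0.68 against 0.81 as a lasting effect of brighter growth light, I need both ends of the transient to be sound, short-lived quenching to have relaxed, and light to be what distinguishes the groups.

An overestimated Fo or an unreached Fm would each depress the ratio. Extrapolation to time zero addresses the first, and the saturation check addresses the second, which matters in thick orchid leaves. Predawn sampling gives ordinary daytime quenching a whole night to relax. Phalaenopsis uses CAM, so its metabolism is active in darkness, but both groups are sampled at the same phase, and a depression still present then is persistent in the relevant sense. Clones, randomised replicate plots, and matched leaf temperature and watering leave little room for genotype, position, heat or drought to explain it.

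The step that remains unproven is from the fluorescence ratio to the true photochemical yield of PSII. Some of Fo comes from PSI, and acclimation can change that share or leave antennae less well connected. Here Fo/Fm would rise from 0.19 to 0.32, a large shift to attribute to PSI background alone. More importantly, the conclusion claims only apparent efficiency. It does not assert damaged reaction centres, distinguish damage from sustained protective quenching, or predict slower growth. Those claims would need other measurements, but nobody is making them.

Would knowing the mechanism alter the next step? Whether the leaves are injured or holding protection overnight, the sensible follow-up to such a depression under fourfold light is to try levels in between. Pigment analysis or recovery curves would delay that experiment without changing the choice. With tight intervals and a control value typical of healthy leaves, I also see no reason to repeat the comparison.

I would accept the reading as worded and proceed to intermediate shade as proposed.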